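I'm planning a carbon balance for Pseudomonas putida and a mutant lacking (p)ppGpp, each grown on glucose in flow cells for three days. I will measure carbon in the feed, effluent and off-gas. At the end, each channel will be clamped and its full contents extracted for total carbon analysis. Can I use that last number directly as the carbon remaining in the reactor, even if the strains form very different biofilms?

A total carbon reading comes from converting the sample's carbon to carbon dioxide and measuring it, so your extract will represent attached cells, floating cells, dead cells, matrix and dissolved material together. That is exactly what a balance needs.

Attachment becomes an issue when the number is meant to describe biofilm. In three-day flow cells, (p)ppGpp-null mutants of several species leave only residual aggregates, and scoring those calls for watching for drift and imaging both strains on either side of a matched flush. You are extracting the full contents to account for carbon, and anything inside the clamps belongs in that account however loosely it sits.

Collect the liquid, recover the wall material, pool and homogenise them, and multiply the measured concentration by the extract volume. Subtract a reagent blank. Then calculate recovery as channel carbon plus effluent carbon plus off-gas carbon, divided by all the carbon supplied, including the inoculum and initial medium.

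Clamp both strains' channels without rinsing, and enter each total directly as carbon remaining in the reactor.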